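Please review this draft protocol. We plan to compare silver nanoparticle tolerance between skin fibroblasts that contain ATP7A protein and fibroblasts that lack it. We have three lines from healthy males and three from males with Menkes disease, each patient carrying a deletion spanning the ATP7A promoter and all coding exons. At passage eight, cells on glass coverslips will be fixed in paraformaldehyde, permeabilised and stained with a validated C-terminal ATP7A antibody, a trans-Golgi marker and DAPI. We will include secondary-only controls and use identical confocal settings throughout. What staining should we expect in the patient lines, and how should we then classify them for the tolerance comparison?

ATP7A is X-linked, so a male patient has a single copy. A deletion removing the promoter and every coding exon leaves no template for full-length, truncated or alternatively spliced protein. The residual expression seen with some missense and splice variants in Menkes disease therefore cannot arise from these alleles, and the position of the antibody epitope makes no difference.

Healthy fibroblasts should show perinuclear staining that overlaps the trans-Golgi marker, with some dispersal towards vesicles and the plasma membrane if copper is elevated. Patient cells should retain the Golgi marker and DAPI but show only background in the ATP7A channel.

That background need not match the secondary-only control exactly, since a primary antibody can add some nonspecific binding. Cross-reaction with the related ATP7B is a minor concern, given a validated antibody and the low expression of ATP7B in fibroblasts. Faint signal would thus be no evidence of residual ATP7A. Conversely, a failed stain could mimic absence, but the healthy lines imaged at identical settings would expose it, and the Golgi marker confirms permeabilisation.

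Culture to passage eight cannot restore a deleted gene, and the mosaicism caused by X inactivation in female carriers does not apply to these males. Clear Golgi staining in a patient culture would point to a problem such as a mixed or mislabelled line, but nothing stated suggests one, and the planned imaging would already reveal it. Donor differences will contribute to silver tolerance, which makes the line the unit of replication without affecting its classification.

The expected result is no specific ATP7A staining in any patient line, and the risk of misclassification is negligible. The protocol can proceed as drafted, with the three patient lines classed as ATP7A-null and the three healthy lines as ATP7A-positive.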